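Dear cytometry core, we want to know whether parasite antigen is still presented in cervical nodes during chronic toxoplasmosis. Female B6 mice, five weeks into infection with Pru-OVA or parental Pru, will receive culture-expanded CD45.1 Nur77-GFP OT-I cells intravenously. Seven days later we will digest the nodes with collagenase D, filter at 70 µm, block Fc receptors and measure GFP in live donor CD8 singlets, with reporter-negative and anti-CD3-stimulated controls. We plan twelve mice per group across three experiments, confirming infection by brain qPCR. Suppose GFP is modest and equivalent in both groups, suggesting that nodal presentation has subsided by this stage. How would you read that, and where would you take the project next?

Let's follow one donor cell from the injection onward. It has been stimulated and expanded in culture, so it arrives with some GFP already made and, depending on the cytokines used, probably little CD62L or CCR7. It may therefore enter nodes poorly, heading instead for spleen, lung and inflamed brain. The donors we recover from a node could be an unrepresentative few.

Suppose our cell does get in and meets OVA. GFP rises within hours, then fades over roughly a few days once signalling stops, faster if the cell divides. Meanwhile, the cell can leave for the brain, or die on restimulation. A replacement must compete with endogenous OVA-specific cells for what may be scarce antigen. By day seven, we could be measuring mostly cells that have not recently seen peptide, even though presentation continues. Modest, equal GFP is just what background signalling and leftover culture signal might give us.

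Could processing erase a real difference? That is unlikely, because GFP protein comfortably outlasts a collagenase digest. The singlet gate could exclude cells bound to dendritic cells, but digestion and filtering should separate many of those pairs. Our controls, however, leave the main gap open. Anti-CD3 shows that the reporter can respond, and brain qPCR confirms infection, but neither shows that these donors would register nodal antigen a week after transfer.

I would read the result as inconclusive, and I am fairly confident that it risks missing continued presentation. Before redirecting the project, we should make two changes. First, we should transfer naive, division-dye-labelled reporter OT-I cells, reading GFP at roughly 24 hours and division at about three days. Second, we should include acutely infected Pru-OVA mice to show that the assay detects nodal presentation. If those respond while chronic Pru-OVA mice still match parental controls, subsided presentation becomes a reasonable reading.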